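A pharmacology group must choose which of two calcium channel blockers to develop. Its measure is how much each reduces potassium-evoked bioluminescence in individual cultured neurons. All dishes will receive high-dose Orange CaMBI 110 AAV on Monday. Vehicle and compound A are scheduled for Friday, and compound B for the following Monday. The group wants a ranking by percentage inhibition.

Overexpressed CaMBI 110 progressively forms fluorescent puncta, leaving cells barely luminescent and unresponsive. With punctate fraction f, true inhibition I and normal response r, the mean response is roughly r(1 − I)(1 − f). Against diffuse controls, apparent inhibition is therefore 1 − (1 − I)(1 − f). An inactive compound B would show 50% inhibition if half its cells were punctate.

Stagger transductions so that each compound and its vehicle are recorded on day 4, since day 5 may be too late. This window is approximate, so inspect daily from day 3. Exclude punctate cells before viewing responses, and report their fraction.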